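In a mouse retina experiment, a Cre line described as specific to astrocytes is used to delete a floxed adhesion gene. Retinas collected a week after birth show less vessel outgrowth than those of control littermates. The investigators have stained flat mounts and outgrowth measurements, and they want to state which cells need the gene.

Deletion follows Cre activity, whatever the line is called. The phenotype therefore reflects all recombined populations together, and littermate controls cannot separate their contributions. It follows that you must count those populations. Cross in a nuclear Cre reporter and identify cell types with independent markers in week-old retinas. For each type, coverage equals its labeled cells divided by all its cells. Specificity equals labeled astrocytes divided by all labeled cells. Even complete astrocyte coverage allows poor specificity, so every substantially labeled type remains a candidate until a more selective, verified line separates them.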